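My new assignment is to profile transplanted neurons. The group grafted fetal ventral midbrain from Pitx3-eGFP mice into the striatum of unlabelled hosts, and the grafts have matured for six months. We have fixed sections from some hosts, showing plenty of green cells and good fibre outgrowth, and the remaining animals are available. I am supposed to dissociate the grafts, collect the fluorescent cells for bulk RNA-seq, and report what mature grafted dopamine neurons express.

Green tells me that a cell came from the donor and expresses Pitx3, but I need more to call it dopaminergic. In adult midbrain, this reporter includes neurons low in dopamine transporter (Dat), only about half of which express Th. Isolation can take that group from a tenth or so of labelled cells to more than half. Poor survival of long-projecting neurons is the suspected reason, and our grafts have grown extensive fibres. I do not know whether grafts show the same bias, but I could not remove unwanted cells from a bulk library afterwards.

First, I will define my target as classical Dat-high neurons and record that Th-positive, Dat-low cells fall outside it.

Second, I will count GFP, TH and Slc6a3 overlap in sections of equally old grafts, covering both centres and edges. Native midbrain proportions cannot stand in for these.

Third, I need another identity criterion. Our donors lack a Dat-Cre red reporter, so I will index-sort live, nucleated GFP singlets and sequence them individually. For each host, I will sum the clusters that co-express Th, Slc18a2 and Slc6a3, leaving Dat-low clusters apart. Brightness becomes a gate only if the index records show that it separates them.

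Fourth, I will assess purity in those individual cells, looking for Th-negative neurons with Nxph4 and Slc17a6 or with Gad2 and Slc32a1. Some Th-positive neurons share these genes, so their presence alone excludes nothing.

Finally, I will compare each group's fraction after sorting, s, with its fraction in sections, t, through the recovery ratio [s/(1−s)]/[t/(1−t)]. Abundances and subtype weights will come from the sections. If few Dat-high cells survive, I will try nuclei and check recovery again. Any pool selected only on green will be reported as Pitx3-expressing graft neurons.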